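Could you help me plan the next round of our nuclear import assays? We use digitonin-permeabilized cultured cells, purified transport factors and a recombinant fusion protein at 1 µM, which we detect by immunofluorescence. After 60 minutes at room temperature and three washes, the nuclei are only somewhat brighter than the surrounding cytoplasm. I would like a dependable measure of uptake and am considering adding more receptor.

Hold the receptor constant for now. Your import may be fine, because cargo bound to leftover cytoplasmic structures can withstand washing and hide good nuclear accumulation.

1. Add Triton X-100 to the reaction at 0.01%, using 1 µL of a 1% stock per 100 µL final volume. Measure carefully. Nuclei can keep their barrier at this concentration, whereas 0.25% lets antibodies in.
2. Alongside it, run your present mix and one containing 10 mg/mL BSA, with matched processing and exposure. Expect Triton to have a slight edge, although that expectation rests on little evidence. Do not count on the customary 1 mg/mL BSA.
3. At 60 minutes, stain spare coverslips for PARP using detergent-free solutions. Only a 0.25% Triton control should show nuclear staining. Antibodies are about 150 kDa, so test a dextran matching your protein too.
4. Confirm that uptake needs receptor and energy, and that cargo stays inside without export factors.

Adopt whichever intact preparation has the darkest cytoplasm, and score 30 or more cells per condition. Cut back the Triton if these controls reveal leakage.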